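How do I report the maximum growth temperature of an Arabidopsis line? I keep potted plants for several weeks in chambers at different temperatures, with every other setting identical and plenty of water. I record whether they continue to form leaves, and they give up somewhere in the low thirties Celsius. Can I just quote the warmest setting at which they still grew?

Records like yours arise from two changes at once, because warmer air at unchanged relative humidity also dries leaves faster. Even well-watered plants can stall, probably because their roots cannot keep up, so your apparent maximum may be several degrees low. Redo everything above about 32°C at no less than 80% humidity, measured beside the plants throughout. That can sustain leaf production at 36°C. The cutoff is one lab's working rule, so compare humidities at a fixed temperature yourself, and state the humidity with your maximum.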